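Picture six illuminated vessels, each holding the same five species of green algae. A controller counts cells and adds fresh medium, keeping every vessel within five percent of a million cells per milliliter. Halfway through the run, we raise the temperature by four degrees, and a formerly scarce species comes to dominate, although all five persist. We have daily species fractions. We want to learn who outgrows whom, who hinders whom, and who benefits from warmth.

With a takeover that dramatic, should you worry about modeling fractions? Remember what causes trouble. A log-ratio Lotka-Volterra model treats total population size as fixed. When the total actually lurches up and down, its growth rates can stop agreeing with those fitted to absolute abundances. That surprises people, since the total multiplies only the interactions, yet those hold reasonably well and perturbation effects hold best. The rough alarm level, drawn from little data, is a variance near 1 after dividing totals by their mean.

Now look at our controller. Staying within five percent gives a variance of a few thousandths at most. The species trade places, but the assumption of a fixed total is satisfied.

So we do the ordinary thing. Choose as reference the species whose log fraction changes most steadily. Regress each daily change in log(species/reference) on yesterday's fractions and a warming indicator, tuning ridge penalties by leaving out whole vessels. Check that forecasts beat predicting no change. Then interpret growth, interactions and warming effects alike, each as a difference from the reference.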